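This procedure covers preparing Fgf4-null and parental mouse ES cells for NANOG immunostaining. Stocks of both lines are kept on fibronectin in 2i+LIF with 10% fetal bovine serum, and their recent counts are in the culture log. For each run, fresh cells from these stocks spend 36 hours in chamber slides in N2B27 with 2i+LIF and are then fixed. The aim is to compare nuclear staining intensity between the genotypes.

Fgf4-null cultures can slow markedly when maintained long term in 2i+LIF without serum. Here the stocks already receive serum and the slides go without it for only 36 hours, so use the standard procedure.

1. Wash both lines and seed them at equal density, because carryover and crowding can affect staining.
2. Use the same unmodified serum-free medium in every chamber, because this brief exposure calls for no growth support.
3. Fix all chambers at 36 hours and stain them together, so that their intensities are comparable.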